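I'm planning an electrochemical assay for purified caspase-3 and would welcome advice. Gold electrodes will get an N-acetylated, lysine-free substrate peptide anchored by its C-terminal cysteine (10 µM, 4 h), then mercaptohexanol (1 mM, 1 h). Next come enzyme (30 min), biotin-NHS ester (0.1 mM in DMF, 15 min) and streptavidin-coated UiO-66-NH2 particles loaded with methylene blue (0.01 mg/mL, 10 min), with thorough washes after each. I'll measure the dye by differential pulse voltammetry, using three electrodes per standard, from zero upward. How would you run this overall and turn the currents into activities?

Your acetylated, lysine-free peptide has no free amine until caspase-3 cuts it, exposing one on the anchored fragment. Biotinylation then recruits dye-loaded particles, so current rises with cleavage. DMF might seem harsh, but the enzyme has already finished, streptavidin arrives after washing, and a thiolate monolayer should tolerate 15 minutes at room temperature.

I would run your sequence as planned. Digest at a fixed temperature in HEPES near pH 7.4 with a little TCEP as reductant, prepare the NHS ester fresh, and rinse with amine-free solutions before using it. Keep to one particle batch. Scan in deaerated Tris from about 0 to −0.5 V versus Ag/AgCl, expecting a peak near −0.25 V.

Measure baseline-corrected peak heights, average each electrode triplicate and subtract the zero-enzyme mean. Plot these against standards of known activity, assigned with Ac-DEVD-pNA if necessary, and fit the range below saturation. Interpolate unknowns, multiply by their dilution factors and report in the standards' units. Estimate the detection limit as three blank standard deviations divided by the initial slope.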